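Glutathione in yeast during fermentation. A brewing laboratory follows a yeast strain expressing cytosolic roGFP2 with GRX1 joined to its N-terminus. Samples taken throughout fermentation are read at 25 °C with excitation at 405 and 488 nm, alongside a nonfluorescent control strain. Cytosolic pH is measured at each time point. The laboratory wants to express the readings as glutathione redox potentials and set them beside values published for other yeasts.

Fluorescence reveals how oxidized a sensor is. Turning that into millivolts requires the midpoint of the exact protein used. It seems reasonable to borrow −280 mV from free roGFP2, since a catalyst cannot move an equilibrium. However, attaching glutaredoxin also modifies the sensor, and the fusion's midpoint is about −290 mV. The borrowed value makes every result about 10 mV too oxidizing.

Begin by confirming that the expected potential lies within about 30 mV of the sensor's midpoint. GRX1-roGFP2 suits normal cytosol, while GRX1-roGFP2-iL, at about −243 mV, suits severe glutathione depletion.

Next, titrate purified free and fused proteins together. Equilibrate them for 2–3 hours in degassed pH 7.0 buffer with graded mixtures of reduced and oxidized DTT. Each mixture has the potential −323 + 12.85 ln([oxidized]/[reduced]) mV. For the iL variant, use dihydrolipoate/lipoate, with a standard potential of −290 mV.

Subtract background, and determine the fully reduced and oxidized ratios with DTT and H₂O₂. Also determine k, the oxidized intensity divided by the reduced intensity at 488 nm. Do this separately for protein and yeast. Convert each 405/488 ratio R using

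OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].

Fit the midpoint E°′ from

E = E°′ + 12.85 ln[OxD/(1 − OxD)].

Expect the fusion's curve at more negative potentials, and accept a reproducible separation as real. The evidence for the shift is limited and its mechanism unproven, so other linkers, partners or orientations need their own titrations. If you cannot titrate GRX1-roGFP2, use −290 mV.

Apply the same equation to the yeast, then subtract 59.16 × (pH − 7) mV. Near 10% or 90% oxidation, confirm the result with an overlapping sensor, using that sensor's own midpoint.

Finally, report the midpoint and pH, and check those behind the published values. A midpoint error cancels in changes measured with one construct, but it can distort comparisons between publications.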